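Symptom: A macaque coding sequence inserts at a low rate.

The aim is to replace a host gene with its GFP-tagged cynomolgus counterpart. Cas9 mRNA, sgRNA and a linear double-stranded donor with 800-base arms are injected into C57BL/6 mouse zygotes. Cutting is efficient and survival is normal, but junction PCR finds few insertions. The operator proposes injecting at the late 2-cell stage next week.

Go ahead with the later injection. Delaying is a problem when the embryos themselves are cynomolgus, because their knock-in yield is highest in the zygote and declines with cleavage. Here only the inserted sequence comes from a monkey. Repair takes place in a mouse embryo, where the late 2-cell stage offers a long G2 phase and open chromatin and tends to give about twice the zygote rate.

Inject both blastomeres 45–48 hours after hCG. Suitable starting concentrations are 100 ng/µl for Cas9 mRNA, 50 ng/µl for sgRNA and 100 ng/µl for the donor. Polq knockdown combines well with this timing because it reduces a competing repair pathway. To include it, add CasRx mRNA to 100 ng/µl and three or four Polq guides to 50 ng/µl each, then check transcript levels and yield against control guides.

Judge the outcome by how many positive blastocysts you recover for each embryo injected, and confirm the two junctions by sequencing. The size of the improvement will depend on the locus.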